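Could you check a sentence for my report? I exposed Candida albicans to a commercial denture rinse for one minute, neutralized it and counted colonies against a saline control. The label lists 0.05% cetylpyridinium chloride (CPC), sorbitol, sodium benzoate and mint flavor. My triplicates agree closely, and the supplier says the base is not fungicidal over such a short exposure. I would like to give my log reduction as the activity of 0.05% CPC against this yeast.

Crediting the labeled active is customary, but it overlooks ingredients that suppress killing. Benzoate can weaken CPC, so your rinse probably understates it, however well the triplicates agree.

Run the rinse beside 0.05% CPC alone, CPC plus benzoate at the rinse's level, and ideally the base. Match pH, soil load, exposure and neutralization. Calculate log10(control count / treated count) for each. If benzoate lowers this beyond replicate scatter, it is antagonizing CPC. The evidence comes from limited virus work, so yeast needs this check. Until then, make the rinse the subject of your sentence.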